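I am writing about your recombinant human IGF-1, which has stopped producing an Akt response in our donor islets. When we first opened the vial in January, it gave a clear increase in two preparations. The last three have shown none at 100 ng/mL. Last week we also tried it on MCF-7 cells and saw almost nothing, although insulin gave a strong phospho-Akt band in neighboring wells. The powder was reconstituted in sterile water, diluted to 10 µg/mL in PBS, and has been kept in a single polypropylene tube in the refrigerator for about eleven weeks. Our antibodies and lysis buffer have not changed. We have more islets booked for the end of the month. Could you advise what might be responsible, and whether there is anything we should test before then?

The most likely cause is that the IGF-1 has lost activity in storage. At 10 µg/mL in PBS without carrier protein, a substantial fraction can adsorb to the tube, even polypropylene, and eleven weeks in the refrigerator is well beyond the week or so usually advised for such a solution. Your MCF-7 result supports this, since those cells normally respond strongly to IGF-1, and the insulin response shows that the cells and detection were working. I would replace the stock, as adding carrier now will not reliably rescue it.

Spin a new vial briefly and reconstitute it according to its datasheet, generally to at least 100 µg/mL, without vortexing. Make any further dilution in buffer containing 0.1% BSA, and freeze single-use aliquots in low-binding tubes, preferably at minus 80 °C. Keep thawed aliquots for only a few days, and prepare working dilutions on the day in medium containing BSA.

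Before the islets arrive, serum-starve MCF-7 cells overnight and compare old and new IGF-1 at 10 and 100 ng/mL for 10 minutes, alongside vehicle and 100 nM insulin. Blot for phospho-Akt and total Akt. A strong response to the new material, with little from the old, would confirm the diagnosis. If the new vial also fails while insulin works, please check the dilution calculations and send us the lot numbers and blot images so that we can investigate. Testing another lot would then be the next step.

On the day of the islet experiment, include MCF-7 wells treated with the same working solution. If those respond and the islets do not, check whether the islet shipping or culture medium contains insulin, often as ITS, which can blunt IGF-1 signaling. A day or two in insulin-free medium, followed by two hours in low glucose without serum, is a sensible precaution. Shipped human islets can also be resistant through chronic mTOR feedback, even from non-diabetic donors. If yours stay unresponsive, damping mTOR with 10 to 50 µM MSDC-0160 alongside IGF-1 for 90 minutes may help. This varies between labs, so check it against each agent alone.

I would order the replacement now, leaving time to run the comparison twice if needed.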